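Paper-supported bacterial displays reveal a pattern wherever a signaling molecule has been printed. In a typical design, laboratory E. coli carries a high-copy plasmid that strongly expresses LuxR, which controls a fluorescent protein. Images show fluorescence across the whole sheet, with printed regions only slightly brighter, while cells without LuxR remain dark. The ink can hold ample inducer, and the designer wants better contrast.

Begin by reducing LuxR translation to about 1% or less, for example by replacing BBa_B0034 with BBa_B0033. Keep reporter translation strong, since lowering it dims pattern and background together. An activator in great excess works without ligand and can suppress induced output, so removing the surplus can darken the background while brightening the pattern. The first penalty is a higher half-maximal inducer concentration, so supply ten to twenty times the new value. Evidence is limited to the related BjaR, so compare dose responses on paper before adopting the change.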